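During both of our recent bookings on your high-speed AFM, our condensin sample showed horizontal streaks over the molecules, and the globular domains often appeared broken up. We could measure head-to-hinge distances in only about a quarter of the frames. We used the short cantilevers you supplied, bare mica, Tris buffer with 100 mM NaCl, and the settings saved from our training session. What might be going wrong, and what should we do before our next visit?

Most likely, the condensin is loosely attached and moving between scan lines, since NaCl weakens binding to mica. Try 25 to 50 mM NaCl with 2 to 5 mM MgCl2, depositing a few nanomolar protein for five minutes before rinsing. Check beforehand that it doesn't aggregate in this buffer.

Excess tip force could also contribute, as saved settings rarely suit a new cantilever. Retune, use a free amplitude of 1 to 2 nm, and keep the setpoint near 90%.

To distinguish these, zoom out after scanning. Damage confined to the scanned area indicates force, while equally streaky fresh molecules suggest mobility.

Bring fresh aliquots and both buffers. As a fallback, treat mica with 0.01% APTES for three minutes, though stronger binding can bias head-to-hinge distances.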